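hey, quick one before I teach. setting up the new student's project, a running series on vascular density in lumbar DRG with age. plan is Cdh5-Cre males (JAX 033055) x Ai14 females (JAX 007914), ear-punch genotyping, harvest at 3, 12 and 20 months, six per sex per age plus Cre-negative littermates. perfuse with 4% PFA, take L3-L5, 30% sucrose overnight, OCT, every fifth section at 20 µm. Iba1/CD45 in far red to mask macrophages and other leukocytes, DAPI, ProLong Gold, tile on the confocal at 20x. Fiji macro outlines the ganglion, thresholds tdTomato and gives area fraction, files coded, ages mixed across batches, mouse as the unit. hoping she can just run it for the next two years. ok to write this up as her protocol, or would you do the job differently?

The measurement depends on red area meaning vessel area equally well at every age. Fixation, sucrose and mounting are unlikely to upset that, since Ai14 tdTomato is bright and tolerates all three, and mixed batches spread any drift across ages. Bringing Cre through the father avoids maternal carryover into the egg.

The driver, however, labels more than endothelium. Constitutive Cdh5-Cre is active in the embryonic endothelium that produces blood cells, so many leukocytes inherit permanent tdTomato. Your mask largely handles those, but could another lineage have made Cre? One does, and this was observed experimentally rather than deduced: JAX 033055 recombines in nearly all DRG neurons. The evidence is limited, but probably extends to Ai14.

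With the plan unchanged, she would likely see large, round red cell bodies, plus axons resembling fine vessels. Both would survive the mask, while dark Cre-negative littermates would seem to confirm specificity. The macro would report very high vascular density, and neuronal shrinkage or loss with age would read as vessel regression.

I would use far red for CD31 instead and measure only stained tubular profiles. Before fixing the protocol, stain ganglia from three Cre-positive adults for NeuN to confirm the neuronal labeling in your cross.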